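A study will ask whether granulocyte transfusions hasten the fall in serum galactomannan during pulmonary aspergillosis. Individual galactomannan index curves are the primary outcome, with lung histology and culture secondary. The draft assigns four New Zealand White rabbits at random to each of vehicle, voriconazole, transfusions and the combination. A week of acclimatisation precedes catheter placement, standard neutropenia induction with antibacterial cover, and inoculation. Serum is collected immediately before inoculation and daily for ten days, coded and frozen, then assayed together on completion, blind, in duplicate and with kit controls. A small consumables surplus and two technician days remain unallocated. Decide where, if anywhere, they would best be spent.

Each rabbit spends its first week eating plant-based feed and perhaps hay, both of which can carry galactomannan or cross-reacting material. It then receives a catheter, cytotoxic treatment that can make the gut more permeable, and antibacterials, some of which can also produce assay reactivity. An animal could consequently reach inoculation with a raised serum index despite having no aspergillosis.

The pre-inoculation sample would record this, but it goes into the freezer and is read only after every animal has finished. By then, nothing can be replaced or corrected. Subtracting the baseline would be unreliable, because dietary background need not remain steady as appetite falls and recovers. With four rabbits per group, even one such animal could distort the apparent rate of decline, and a shared source could compromise the whole primary outcome. This is a risk, not a certainty, but the draft has no opportunity to discover it in time.

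The assay itself needs little more. Coding and blinding protect against reader bias, a single batch limits drift, and duplicates and kit controls cover technical error, although they say nothing about background in these rabbits. Daily sampling is already dense enough to describe the curves. The groups are small, but a modest surplus cannot buy a useful increase in animals with their catheter care. Extra histology or culture would strengthen secondary outcomes without rescuing unreadable serum data.

The surplus is best spent on an early galactomannan screen. Use one technician day during acclimatisation to test all sixteen rabbits and any granulocyte donors, whose plasma could carry antigen into the transfused groups alone. If they are negative, proceed unchanged. If isolated animals are repeatably positive, replace them before catheter placement, and if positivity is widespread, change the feed or bedding and wait for it to clear. Use the second day to assay serum just before inoculation, once induction and antibacterials have begun, and postpone inoculation to trace the source if reactivity has appeared. Keep the final blinded batch as drafted.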